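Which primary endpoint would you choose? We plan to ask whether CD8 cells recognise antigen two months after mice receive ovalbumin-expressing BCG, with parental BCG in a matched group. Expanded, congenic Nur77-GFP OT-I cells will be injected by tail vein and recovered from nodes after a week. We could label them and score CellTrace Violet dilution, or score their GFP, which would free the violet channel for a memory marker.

One endpoint accumulates over the whole interval, while the other reflects recent conditions at its end. A late snapshot can miss an event or be obscured by background, so it has to prove itself against a true negative wherever it is newly used.

GFP is your snapshot, taken in previously activated cells inside a persistently infected host. That combination can defeat it in chronic Toxoplasma infection, where day-seven fluorescence may be unchanged by antigen although the fully divided fraction rises four- to sixfold. Since the cause hasn't been identified, I can't promise that BCG behaves likewise. If it does, choosing GFP would lead you to dismiss recognition that is really occurring.

I would give the channel to the dye. Stain after expansion, right before injection, and gate recovered donors on their congenic marker. Let unlabelled host CD8 cells define the fully diluted region, then compare the percentage of donors falling there between the two BCG groups, node by node. The parental group accounts for division driven by culture or inflammation, and a remote node can't be assumed to do so.

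You get GFP from the same tubes, so this also settles my suspicion. If dilution separates the groups and GFP doesn't, drop the reporter as evidence. If both do so reproducibly, you can consider freeing the channel in later experiments.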